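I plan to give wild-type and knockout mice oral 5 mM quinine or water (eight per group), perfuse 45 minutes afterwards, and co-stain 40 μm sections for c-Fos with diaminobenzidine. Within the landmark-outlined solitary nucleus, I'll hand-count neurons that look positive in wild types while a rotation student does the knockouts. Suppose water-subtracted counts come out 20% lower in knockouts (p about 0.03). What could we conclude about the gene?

Let's write down who counts what. One person scores every wild type and another scores every knockout, so genotype and observer are the same variable. Diaminobenzidine c-Fos staining runs continuously from dark nuclei to barely visible ones, and in a 40 μm section many are overlapping or out of focus. Each counter has to choose a cutoff. Landmarks help us agree on the region, but they don't set that cutoff.

How large would the disagreement need to be? Say, for illustration, that we count 150 cells after quinine and 50 after water, giving a net of 100. If the student accepts only four of every five cells we would accept, identical tissue gives 120 and 40, for a net of 80. That is the entire 20% effect. As a rough estimate, two people who haven't calibrated against each other could easily differ by 10–30%, so the likely bias is as large as the finding.

We might hope that subtracting water rescues us, but it only removes a constant offset, such as ten spurious cells in every animal. A stricter cutoff loses a fraction of the stained cells, and that survives subtraction. Taking a quinine-to-water ratio would help only if faint cells made up the same share in both conditions, which we can't assume. The p value doesn't help either, because a consistent observer difference becomes significant just as a genetic one does.

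So we can't yet conclude anything about the gene. The counts could reflect a weaker quinine response, a stricter student, or both. We can settle it with the existing slides by having one person recount all four groups, coded and intermixed, against a fixed criterion, or by having both people count everything. If the genotype-by-treatment interaction persists, we can say that the knockout reduces quinine-evoked c-Fos in the solitary nucleus.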